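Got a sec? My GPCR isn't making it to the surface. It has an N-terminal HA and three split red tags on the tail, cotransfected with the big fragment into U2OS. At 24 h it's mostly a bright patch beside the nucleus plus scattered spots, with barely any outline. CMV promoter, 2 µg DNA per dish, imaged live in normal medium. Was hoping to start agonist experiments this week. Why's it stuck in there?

My best bet is overexpression, made worse by three complemented red proteins clustering on the tail. Some receptor may still be reaching the surface, so stain live, unpermeabilized cells with anti-HA for 30 to 60 minutes at 4°C, comparing dishes with and without the large fragment.

1. Too much receptor can back up in the Golgi. Try 100, 250 and 500 ng per 35 mm dish, topped up with empty vector, and image dim cells at 24 and 48 hours.
2. The tags may cause retention or clustering. If surface HA improves without the large fragment, drop to one copy. If it stays poor, compare an HA-only receptor.
3. The receptor may arrive and then internalize, through basal activity or agonists in serum. Try a few hours without serum, or an inverse agonist overnight with thorough washout. Red proteins also survive in lysosomes, exaggerating the internal pool.

GM130 and LAMP1 staining will distinguish Golgi from lysosomes. If even the HA-only receptor stays inside, add a cleavable signal peptide ahead of the HA.

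You can still start this week if surface HA is clear. Use the best DNA dose, omit the large fragment, prelabel with fluorescent anti-HA, and add agonist at 37°C. You'll then follow only receptors that began at the surface.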